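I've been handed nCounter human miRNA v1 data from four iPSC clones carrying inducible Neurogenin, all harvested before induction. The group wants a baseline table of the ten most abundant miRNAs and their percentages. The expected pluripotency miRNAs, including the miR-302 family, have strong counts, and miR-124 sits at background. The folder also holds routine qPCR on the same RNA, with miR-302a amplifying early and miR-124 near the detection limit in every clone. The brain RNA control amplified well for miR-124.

My first question is whether anything large is missing from the denominator. This kit can apparently overlook miR-124 even in neurons that are full of it, so its background count alone would not settle the matter. If qPCR showed plenty, I would estimate its counts from its ratio to well-measured miRNAs and redo the totals.

Here qPCR barely finds it in any clone, and the brain control shows that the assay works. So miR-124 really is scarce, and the miRNAs I expect in these cells are accounted for. Leaving out a share f inflates the rest by 1/(1 − f), which is essentially 1 when f is tiny. I have nothing to substitute.

I'll normalize to the positive controls, apply our usual background threshold and sum the endogenous miRNA counts for each clone. Then I'll divide each count by that sum, multiply by 100 and rank the results. The table will show the top ten as percentages of panel counts, with the mean and range across clones.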